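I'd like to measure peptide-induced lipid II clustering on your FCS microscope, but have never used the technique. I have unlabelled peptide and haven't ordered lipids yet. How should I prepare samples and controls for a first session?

I'd use giant vesicles with a trace of fluorescent lipid II, so your peptide can stay unlabelled.

1. Order DOPC, unlabelled lipid II, lipid II with a photostable dye (NBD bleaches too quickly), and a far-red control lipid. Atto 488 on the stem lysine is fine if your peptide ignores the stem in membranes. Otherwise it can hide clustering, so request a lipophilic dye at the tail's far end.
2. Electroform vesicles in sucrose that day, with 0.2 mol% lipid II and about 0.005 mol% of each probe. More dye weakens the correlation.
3. Settle them in osmotically matched glucose buffer in BSA-coated #1.5 glass chambers.
4. Bring vesicles without lipid II, plus nisin as a positive control.

We'll calibrate with free dye, then measure ten vesicles per condition at 0, 0.1 and 1 µM peptide. Look for fewer, brighter, slower particles, since slowing alone can reflect binding. If only nisin works, check whether the label blocks your peptide, using AFM with unlabelled lipid II.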